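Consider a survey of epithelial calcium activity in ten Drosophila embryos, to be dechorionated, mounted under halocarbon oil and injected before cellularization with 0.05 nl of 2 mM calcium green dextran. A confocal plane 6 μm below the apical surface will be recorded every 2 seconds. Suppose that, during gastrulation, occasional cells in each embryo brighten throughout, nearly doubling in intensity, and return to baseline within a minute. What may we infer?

Calcium green reports at a single wavelength, so I first need to ask whether a cell could brighten without any change in calcium. Gastrulating cells move, tilt and change shape, and a plane only 6 μm deep could sample more cytoplasm at one moment than another. But could that nearly double the signal throughout one cell and then reverse within a minute? A focus shift should affect neighboring cells together. A nucleus moving through the plane should change the pattern within the cell, and a cell entering the section should change its outline, both visible with frames every 2 seconds. Concentrating the trapped dextran twofold would require the cell to lose about half its volume and promptly regain it. These effects could cause modest fluctuations, but they fit the described events poorly. A coinjected calcium-insensitive dextran would confirm this, though my reading doesn't depend on it.

I also wonder whether loading the dye distorts the activity. Taking the embryo as roughly 10 nl, the injection adds about 0.5% to its volume and gives around 10 μM dextran, an ordinary indicator concentration. That may buffer calcium enough to blunt or lengthen transients and hide weak ones, but it is unlikely to create isolated flashes. The puncture precedes cellularization, and I would expect its calcium response to be prompt and centered on the wound, unlike brief, reversible events in individual cells much later.

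I therefore infer that individual epithelial cells undergo occasional, transient rises in intracellular free calcium during gastrulation, lasting under a minute and occurring in all ten embryos under these conditions. The near doubling of fluorescence is not a calibrated doubling of calcium, and the recordings don't establish a trigger or developmental role, but the events are best read as real single-cell calcium spikes.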